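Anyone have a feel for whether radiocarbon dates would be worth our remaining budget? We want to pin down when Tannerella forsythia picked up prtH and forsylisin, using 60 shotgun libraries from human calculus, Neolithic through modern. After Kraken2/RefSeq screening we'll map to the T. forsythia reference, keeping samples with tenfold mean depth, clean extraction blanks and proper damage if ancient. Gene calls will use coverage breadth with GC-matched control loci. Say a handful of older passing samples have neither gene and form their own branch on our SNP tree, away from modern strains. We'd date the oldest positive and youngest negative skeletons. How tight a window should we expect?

Radiocarbon gives the time when a person died, and coverage breadth shows whether reads resembling a gene occur in that person's calculus. Turning these into an acquisition date requires that the absences be real, that the negative organisms be T. forsythia, and that they represent the population which later gained the genes.

The first link is fairly well supported. At tenfold depth, with GC-matched controls, two whole genes are unlikely to vanish by chance. Clean blanks and appropriate damage argue against laboratory or modern contamination, although they say nothing about species.

Species identity has only been assumed. Kraken2 assigns reads among the genomes in its database, so an oral Tannerella missing from RefSeq can be labelled as its nearest represented relative. Mapping to one reference then recruits that organism's conserved sequence, potentially at tenfold mean depth, with authentic damage and covered control loci. Such a relative could lack both genes and would form its own branch away from modern strains. The proposed pattern is therefore just what a different species would produce, and a tree built from that same mapping does not settle the matter.

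Even a true T. forsythia branch could be a sister lineage that lost the genes or coexisted with carriers. The oldest positive shows that the genes were present by that date, but the youngest negative does not show that they were absent elsewhere. Individual dates might be good to a century or two while acquisition remains unbounded on the older side.

Hold the dating money and first use the existing reads to establish identity, assembling the best negative libraries and comparing genome-wide nucleotide identity with T. forsythia and other Tannerella, allowing for damage. If identity falls clearly below about 95%, or cannot be resolved, exclude those samples as evidence of absence. If they are T. forsythia, dating them can describe when a lineage without the genes persisted. In either case, only the oldest verified positive merits a date for the acquisition question, and it will yield a minimum age, with no defensible window.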